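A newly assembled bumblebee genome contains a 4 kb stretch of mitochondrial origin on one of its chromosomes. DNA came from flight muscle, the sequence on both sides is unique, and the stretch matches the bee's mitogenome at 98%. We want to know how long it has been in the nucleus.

Age scales roughly with divergence, but assembled divergence depends on which reads supplied the bases. Mitochondrial reads vastly outnumber nuclear ones and can apparently overwrite an insert while leaving its flanks intact. If 10% divergence becomes 2%, the age shrinks about fivefold.

True orthologues share one history, so their identities should nearly match. Therefore, find this locus by its flanks in independent assemblies and align every copy to one mitogenome. Agreement, the usual outcome, supports dating. If yours stands several points higher, or stands alone, first rebuild it from flank-anchored long reads.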